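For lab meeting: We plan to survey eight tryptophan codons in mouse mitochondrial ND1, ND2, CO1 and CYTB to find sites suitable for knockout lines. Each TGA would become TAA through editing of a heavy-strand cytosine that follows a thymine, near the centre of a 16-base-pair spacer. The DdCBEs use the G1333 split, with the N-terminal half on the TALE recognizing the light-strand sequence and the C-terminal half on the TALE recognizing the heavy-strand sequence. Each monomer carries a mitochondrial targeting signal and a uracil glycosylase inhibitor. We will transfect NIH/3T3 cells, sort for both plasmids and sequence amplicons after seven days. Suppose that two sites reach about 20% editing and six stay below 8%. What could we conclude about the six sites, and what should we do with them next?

Before calling those six sites poor targets, consider what else separates them from the successful two.

The chemistry is right at all eight. These genes have their sense sequence on the light strand, so TGA pairs with a heavy-strand 5′-TCA, giving DddA its preferred TC context. Targeting signals and glycosylase inhibitors are shared, and sorting largely removes transfection as an explanation.

Could cells be losing the more damaging edits? That is possible, but substantial selection within seven days seems unlikely at low heteroplasmy, where wild-type genomes usually sustain respiration. Nuclear copies of mitochondrial sequence could dilute an amplicon, but mtDNA normally far outnumbers them.

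What remains is that each site has its own TALE pair and has been tested with just one deaminase arrangement. Which cytosine a DdCBE reaches depends on its strand, its distance from the TALEs, the split and which TALE carries which half. A central position in a 16-base-pair spacer does not guarantee a good fit, and a shift of a base or two rotates the target appreciably around the helix. The two successes show that your architecture works, but it could still be the wrong way round for the other six. Weak TALE binding is also possible, although rearranging the halves is cheaper to test first.

You could therefore conclude only that these six constructs edit poorly under these conditions. The sites could still yield knockout lines.

Keep all six and retest them using the same TALEs, with the G1333 halves swapped and with G1397 in both orientations. That is 6 × 3 = 18 new pairs. Run the original pairs alongside, including one successful pair, and score bystander edits across each spacer when choosing winners.

I am confident that the first screen cannot exclude these sites. I expect some to improve substantially, though I am only moderately sure of that and cannot predict which arrangement will win.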